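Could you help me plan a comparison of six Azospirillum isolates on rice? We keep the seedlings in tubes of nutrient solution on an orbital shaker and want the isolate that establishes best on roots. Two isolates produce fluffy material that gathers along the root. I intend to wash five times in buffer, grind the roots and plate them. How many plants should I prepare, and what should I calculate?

Prepare at least twelve per isolate, plus imaging spares and six sterile partners, and drop the five washes. The fluff may be biofilm, and stripping it would penalize the isolates that accumulate the most.

After 48 hours of colonization, lower each root slowly into clean medium twice. Photograph the spares on both sides of that step.

Harvest half the plants. Pair each remaining plant with a sterile partner in fresh solution, keeping them distinguishable, so that it is the sole source of bacteria. Shake near 90 rpm for 48 hours, then rinse and harvest the partners in the same way.

Vortex each root with glass sand in 1 mL of saline for five minutes, verify dispersal microscopically, and plate. Divide total recovered CFU by root length, and rank the mean logs for each group.

An isolate that leads both is your choice. If the leaders differ and rinsing removed much fluff, give the partner ranking priority. This reasoning comes from one Bacillus strain's derivatives, so let your photographs show whether it applies to Azospirillum.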